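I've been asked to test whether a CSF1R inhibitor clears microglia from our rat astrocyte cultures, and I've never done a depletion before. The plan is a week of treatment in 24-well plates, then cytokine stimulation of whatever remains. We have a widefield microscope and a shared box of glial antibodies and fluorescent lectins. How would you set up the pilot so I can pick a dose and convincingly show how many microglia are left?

I would run a seven-day dose response and count Iba1-positive cells against DAPI, choosing the lowest dose that gives near-maximal depletion without harming astrocytes.

1. Start with just-confluent cultures, and fix a few wells on day 0 to confirm there are enough microglia to measure depletion.
2. For PLX5622, try 0.1, 0.3, 1, 3 and 10 µM. For PLX3397, which also inhibits KIT, try 0.03 to 3 µM. Include untreated and vehicle wells, match DMSO at 0.1% or less, and replace drug and medium every two to three days. Triplicates fit on one plate.
3. Fix in 4% paraformaldehyde for 15 minutes and stain for Iba1, GFAP and DAPI, with a no-primary control. CD11b (OX-42) is a good second marker in rat, and both label round and ramified microglia. Don't rely on isolectin B4 for totals unless it matches Iba1 in your untreated wells. In rat mixed glia, it stains round, activated cells brightly but can leave ramified ones lost in the astrocyte background, so wells could look cleared when they aren't, then seem to regain microglia after cytokines.
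4. Image 15 to 20 preset fields per well at 10x with fixed settings. Count blinded, check automated masks for missed dim cells, and focus through the layer because microglia hide beneath astrocytes. Tile whole wells when survivors are rare.
5. Report microglia per mm² and as a percentage of nuclei. Aim for at least 90% depletion and under 1% remaining, with astrocyte number and morphology similar to vehicle. Confirm your dose in three independent preparations, which are your biological replicates.

On a second plate, rehearse the stimulation with vehicle and depleted cultures, each with and without cytokines, and count again at the endpoint. I would wash out the drug just before stimulating to limit direct effects, but keep the interval short because survivors can repopulate. If you can, support the counts with qPCR for Aif1 and Itgam, since even a few microglia can alter cytokine responses.

If depletion stalls, extend to 10 to 14 days or shake off microglia before plating. Treating confluent cultures with 50 mM leucine methyl ester for an hour is a faster fallback, provided you check astrocyte toxicity.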